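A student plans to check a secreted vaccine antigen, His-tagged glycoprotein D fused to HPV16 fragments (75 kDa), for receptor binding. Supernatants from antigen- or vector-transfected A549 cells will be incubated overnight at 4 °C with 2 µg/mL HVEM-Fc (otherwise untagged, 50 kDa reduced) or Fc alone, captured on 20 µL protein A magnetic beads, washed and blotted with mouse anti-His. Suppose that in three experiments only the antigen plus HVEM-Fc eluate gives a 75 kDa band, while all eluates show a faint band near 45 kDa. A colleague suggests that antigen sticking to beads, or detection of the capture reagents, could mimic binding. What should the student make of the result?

The student should conclude that the secreted antigen binds HVEM under these conditions. The 75 kDa band has the expected size, requires both antigen and receptor, and appears in all three experiments.

The existing controls answer both of the colleague's suggestions. If the antigen stuck to the beads or to Fc, it would also appear in the antigen plus Fc eluate, which had the same supernatant, beads and washes. If the blot were detecting a capture reagent at 75 kDa, the band would also appear in the vector plus HVEM-Fc eluate. Both lanes lack it, and reduced HVEM-Fc runs well below that position, at 50 kDa.

The faint 45 kDa band is most likely protein A shed during elution, since it is about that size and can bind the blotting antibodies. It appears regardless of antigen or receptor, so it has no bearing on the specific band. The pull-down supports the conclusion that glycoprotein D retains a functional HVEM-binding site when fused to the HPV16 fragments.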